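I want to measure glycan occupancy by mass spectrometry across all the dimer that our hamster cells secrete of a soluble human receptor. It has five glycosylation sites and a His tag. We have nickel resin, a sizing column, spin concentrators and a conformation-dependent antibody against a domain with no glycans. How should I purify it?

Your choice determines which molecules get left behind, and losses tied to the trait under study distort the result. Microbiologists meet this when washing roots: thick biofilms fall off, and the strains that built them are undercounted.

Your antibody could likewise shed imperfectly folded dimers. If those also lack glycans, you would overrate how completely the cells glycosylate.

For soluble HIV-1 envelope trimer, conformation-dependent capture can boost measured occupancy by roughly 20 percentage points or more, even well away from the epitope. That evidence is sparse, and for your receptor it is only grounds to check. Use nickel resin, isolate the dimer by size exclusion, and report that material's occupancy. Purifying part of two independent harvests with the antibody should show, site by site, whether the routes disagree.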